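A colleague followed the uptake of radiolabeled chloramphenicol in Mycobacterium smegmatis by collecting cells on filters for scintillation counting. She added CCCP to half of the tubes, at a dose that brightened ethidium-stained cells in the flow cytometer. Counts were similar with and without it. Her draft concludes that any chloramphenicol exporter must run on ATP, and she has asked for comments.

The counts support only "no detectable CCCP effect." A dose that raises ethidium can miss another compound's efflux, so proton-driven pumps remain candidates. Evidence for such misses is thin, so check genetically. Deplete candidates by CRISPR interference, fix half of each culture to stop transport, and repeat the counting. Divide depleted by undepleted uptake, adjusted for cell density, separately for live and fixed cells. A ratio above one only in live cells suggests efflux, while both rising suggests leakiness. Finally, add back guide-resistant active and inactive transporters at similar levels. Only the active one should lower the counts.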